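On a computed map of a molecule's energy, tiny ridges can appear where the landscape should be smooth. They arise when the fitting program is told that sampling error is the only noise. Forbidden to dismiss any other discrepancy, it draws each one as terrain.

Food laboratories have their own phantom. Magnetic resonance measurements of fats, fitted with one curve per crystal type, can report a type of crystal that is not there. Probably one curve is too rigid, and another takes up the remainder. In each case, a restriction in one place surfaces as a finding somewhere else.

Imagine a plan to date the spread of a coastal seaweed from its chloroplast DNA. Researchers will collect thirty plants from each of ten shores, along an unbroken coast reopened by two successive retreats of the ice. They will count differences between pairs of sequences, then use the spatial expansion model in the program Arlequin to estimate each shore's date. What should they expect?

They too have decided something in advance, the number of events, and the only outlet for a wrong decision is in the estimates. The single permitted expansion is their rigid curve, and the date is their phantom crystal. Two expansions can leave two humps in the tally of differences, apart from any spike at zero. With mitochondrial DNA, the model is known to favour the dominant hump, and can still pass its own test. If chloroplasts behave likewise, neighbouring shores with identical histories could receive dates severalfold apart.

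The way to find out is to look at every shore's tally against its fitted curve, and then at all the shores combined. If two humps keep appearing, the researchers should simulate one expansion and two, a thousand times each, and see which resembles their data. Each supported hump then gets its own date, held provisionally until nuclear genes confirm the history.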